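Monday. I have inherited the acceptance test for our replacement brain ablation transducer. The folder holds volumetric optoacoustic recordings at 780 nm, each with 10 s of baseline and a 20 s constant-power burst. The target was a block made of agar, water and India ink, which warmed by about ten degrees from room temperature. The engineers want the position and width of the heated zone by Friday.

Most people would outline the region that brightened most, so I should ask whether anything rules that out. It becomes misleading when brain coagulates. Scattering increases, less light probably reaches the core, and its signal can sink with the beam still on. In that case I would look for interrupted heating curves in shells around the focus.

This block is agar and ink, though. It has no tissue protein to coagulate, and it stayed far below melting. Absorption and light delivery should hold steady, leaving the temperature-dependent Grüneisen parameter to drive the change. The ordinary outline will do.

I will take each voxel's baseline median B and compute (S − B)/B from its signal S in the final heating frames. The maximum gives the position, and the full widths at half maximum along and across the beam give the size. Those widths include heat diffusion, which I will tell the engineers.

Experience with such imaging varies among groups, so before sending numbers I will verify that distant voxels stay level and that repeated bursts give matching curves.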